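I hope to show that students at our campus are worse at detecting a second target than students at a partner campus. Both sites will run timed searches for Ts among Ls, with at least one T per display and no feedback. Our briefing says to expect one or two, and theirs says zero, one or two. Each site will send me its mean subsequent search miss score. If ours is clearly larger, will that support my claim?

No. Your site could have the larger score while finding both targets just as often.

The score is a shortfall from a baseline:

P(hit easy target alone) × P(hit hard target alone) − P(hit both together).

Students assured of at least one T keep looking longer when they have found nothing, and they find more lone Ts than students told that zero is possible. Their success on pairs is about the same. The product rises, the last term barely changes, and the score can roughly triple. The briefing is the likely cause, although that is not established, and your design ties briefing completely to campus.

Change the plan before recruiting. Agree on one briefing that fits the expectation you want to study, use it at both sites, and quote it in the paper. Have each site send all three hit rates for every participant. If the scores differ, find the component responsible. Higher lone-target accuracy with equal pair accuracy would not support your claim.

Make the claim if, under the shared briefing, your students complete fewer pairs from a comparable baseline.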